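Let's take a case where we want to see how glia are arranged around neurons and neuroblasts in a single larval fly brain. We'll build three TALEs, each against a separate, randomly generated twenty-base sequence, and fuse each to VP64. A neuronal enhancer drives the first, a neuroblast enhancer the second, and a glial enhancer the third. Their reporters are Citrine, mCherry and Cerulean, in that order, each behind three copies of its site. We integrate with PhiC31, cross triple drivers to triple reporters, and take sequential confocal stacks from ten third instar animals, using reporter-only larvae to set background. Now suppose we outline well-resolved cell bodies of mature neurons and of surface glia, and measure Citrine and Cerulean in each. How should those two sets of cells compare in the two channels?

Each cell's colour depends first on whether a TALE activates only its own reporter. Cross-binding would require substantial similarity between targets, since TALEs tolerate only a few mismatches. Independent random twenty-base sequences differ at about fifteen positions on average, and three copies of such a poor site will not make it functional. Cross-activation by this route is therefore very unlikely.

Reporter-only larvae capture autofluorescence and basal reporter leak, but they lack the driver constructs. If a driver and an unrelated reporter occupy the same PhiC31 landing site on paired homologues, the enhancer could activate that reporter directly by transvection, and subtraction would not remove it. This requires a particular arrangement that PhiC31 integration does not itself imply, and it can be excluded from the insertion map.

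The controls also lack brightly labelled neighbours. Cortex glia wrap neuronal cell bodies, and flattened surface glia lie close to underlying cells, so optical blur can put some of the other colour inside an outline. Sequential acquisition limits spectral bleed-through but does not remove this spatial spill. For well-resolved bodies measured through their centres, however, it should be a small, mostly peripheral contribution, far short of the cell's own signal. Depth and fluorophore brightness also affect intensity, so comparisons belong within each channel, preferably at similar depths.

The two populations should show reciprocal labelling. Mature neurons should be high in Citrine and near background in Cerulean, while surface glia should be high in Cerulean and near background in Citrine, forming two well-separated groups on a two-channel plot. A faint Cerulean rim around a neuron is best read as glial wrapping, and drawing outlines just inside the cell edge will minimise it.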